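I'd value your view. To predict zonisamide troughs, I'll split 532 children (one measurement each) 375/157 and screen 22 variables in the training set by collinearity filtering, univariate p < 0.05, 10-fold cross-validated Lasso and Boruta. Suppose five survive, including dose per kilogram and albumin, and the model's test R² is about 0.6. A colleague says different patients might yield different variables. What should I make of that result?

I start with what that R² responds to: how closely predictions match troughs in 157 children who played no part in building the model. Each child contributes one measurement, so nobody appears on both sides, and all the screening happens in the training set. If the variables held no real information, I could still get some chance survivors from 22 candidates, but the test R² would sit near or below zero. Selection luck cannot plausibly produce 0.6. With this test size, I'd put the uncertainty at roughly 0.5 to 0.7.

Then I consider your colleague's point. Weight, age, height and renal measures overlap in children, so another sample could easily keep one in place of another, and borderline variables could come and go. To undermine the predictions, though, those swaps would have to lose substantial information, and correlated substitutes usually predict about equally well. I'd expect dose per kilogram to stay, since zonisamide concentrations rise roughly in proportion to dose at usual exposures. Albumin is less certain. The drug is only about 40% protein bound, so albumin could reflect binding or partly stand in for age and general health.

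I also wonder whether dose alone could give much of the same signal. It probably could, which would limit the credit due to the other four variables without making the predictions any less real.

So I'd take the result as sound internal validation: the model explains about 60% of trough variation in new children from the same setting. I'd describe the five variables as a useful predictive set, without claiming they are unique or causal. Repeating the selection on bootstrap samples of the training data would show how often each survives, and a dose-only model would show what the others add. I'd also report error in mg/L and validate elsewhere before using it to guide dosing.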